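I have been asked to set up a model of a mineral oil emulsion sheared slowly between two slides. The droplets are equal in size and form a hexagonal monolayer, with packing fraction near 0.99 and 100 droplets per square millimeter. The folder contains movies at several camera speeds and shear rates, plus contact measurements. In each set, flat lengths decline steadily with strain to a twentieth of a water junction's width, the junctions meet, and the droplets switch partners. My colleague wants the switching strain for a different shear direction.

I should use the classical cutoff, at which the junctions touch, and get on with the model.

I would hesitate if the contacts vanished abruptly while still visibly flat. That can happen in dense, confined emulsions with about one junction width remaining, even when the driving is slow and the droplets do not stick. The classical rule then lets simulated droplets stretch too far, and I would have to fit a larger cutoff. But these measurements follow the flat part steadily down to almost nothing, at several camera speeds and shear rates. The assumption behind the rule is already visible in the data. The droplets are also ordered and identical, which is the geometry for the usual coefficient.

Here is what I need to do.

1. I will take the packing fraction φ from the equatorial outlines in each movie and count the droplets per area, ρ. The cutoff depends on the small water fraction, so a rounded φ is only good enough for a first estimate.
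2. I will calculate ℓ = 2.0√((1−φ)/ρ). The nominal values give 2.0√(0.01/100) mm, which is 20 µm. That length runs between junction centers, so it stays finite when the flat part has gone.
3. I will build a periodic hexagonal vertex model with the measured droplet density and lattice orientation.
4. I will shear it in small increments, relaxing after each, and switch neighbors when an edge reaches ℓ. Halving the increment will show whether my steps are fine enough.
5. I will run the filmed direction first as an ordinary check on the setup, then run the requested direction and record the strain at the first switch.

My colleague will get that strain, along with the uncertainty carried over from φ. I see no reason to enlarge the cutoff for this sample.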